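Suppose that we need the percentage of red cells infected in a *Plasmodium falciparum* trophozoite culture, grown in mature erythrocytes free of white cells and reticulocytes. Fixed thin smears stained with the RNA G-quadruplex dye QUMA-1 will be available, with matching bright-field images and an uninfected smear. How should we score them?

Stained host cells would be the usual worry, but these erythrocytes have no nuclei and very little RNA.

More interesting is that a label characterised in one kind of cell is being used in another, where it may mark additional things. In rat fat cells being reprogrammed into myelin-forming cells, for example, the marker O4 also appears on incompletely converted cells and inflates the yield. Likewise, QUMA-1 is RNA-selective in human cells, but much of its signal in fixed parasites is DNase-sensitive, so total brightness overstates RNA.

That error needs a question that distinguishes the intended source from the extra one. Ours does not, because parasite DNA and parasite RNA both indicate an infected cell.

Use overall fluorescence, without nuclease controls. Set a threshold from the uninfected smear, outline red cells in bright field, and count each cell containing a fluorescent parasite once. Divide by all red cells examined and multiply by 100.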